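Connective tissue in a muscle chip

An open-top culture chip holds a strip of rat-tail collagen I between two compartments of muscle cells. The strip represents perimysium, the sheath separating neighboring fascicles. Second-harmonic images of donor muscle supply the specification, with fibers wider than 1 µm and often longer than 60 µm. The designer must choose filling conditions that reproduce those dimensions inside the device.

Fiber size is established during assembly. Collagen alone forms the finest network, and cooling to 4 °C coarsens it less effectively than crowding. Tissue-scale bundles call for 8 kDa polyethylene glycol at 100% fractional volume occupancy. With occupancy constant, increasing polymer size reduces both length and width, an effect tentatively attributed to viscosity. The chamber is therefore loaded with freshly mixed, neutral collagen and polymer at final concentrations near 1.1 and 200 mg/mL, respectively, warmed to 37 °C for an hour, and flushed twice with PBS. Validation remains limited, so dimensions should be confirmed by imaging within the chip.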